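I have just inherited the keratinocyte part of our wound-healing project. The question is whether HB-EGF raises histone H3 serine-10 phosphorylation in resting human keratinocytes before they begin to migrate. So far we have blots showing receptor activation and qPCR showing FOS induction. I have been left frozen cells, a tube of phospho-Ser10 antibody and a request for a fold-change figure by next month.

My first concern is what that tube can see. Many S10ph antibodies lose binding when lysine 9 is dimethylated, and in starved fibroblasts those are the tails on which EGF detectably raises phosphorylation. I could get flat bands from responding cells, and neither a positive control nor phosphatase treatment would warn me.

1. I will buy an H3K9me2S10ph antibody for the main readout, and run the inherited antibody and total H3 on parallel blots. Watching for H3K9me2 loss is no substitute, as that pool is hundreds of times larger.
2. I will dot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides onto nitrocellulose, adding phosphorylated K9me3 and acetylated versions if I can get them. Both phospho antibodies get tested, and the new one should light up only its target.
3. I will withdraw growth supplements for about 24 hours and check that cell cycle profiles agree between conditions. Otherwise, mitotic cells could mimic induction.
4. The fibroblast starting point is 750 pM EGF for 30 minutes. I will include that as a reference and sample HB-EGF earlier and later too, since the signal fades.
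5. The dual mark is scarce, so I will block with BSA and run a dilution series to find each antibody's linear range.
6. I will divide each acid-extract band by total H3, then by the average normalized vehicle value. Scatter in a pilot will set my replicate number.
7. Each mark gets its own graph, because brightness cannot be compared across antibodies.
8. I will challenge any increase with SB747651A (5 µM, two hours beforehand) or MSK2 knockdown. Either should prevent it, while MSK1 knockdown should not. Mass spectrometry can resolve remaining doubt.

The evidence is limited and uneven across labs, and keratinocytes might induce plain S10ph. I need both readouts to find out. Even two flat results would not exclude changes at individual promoters.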